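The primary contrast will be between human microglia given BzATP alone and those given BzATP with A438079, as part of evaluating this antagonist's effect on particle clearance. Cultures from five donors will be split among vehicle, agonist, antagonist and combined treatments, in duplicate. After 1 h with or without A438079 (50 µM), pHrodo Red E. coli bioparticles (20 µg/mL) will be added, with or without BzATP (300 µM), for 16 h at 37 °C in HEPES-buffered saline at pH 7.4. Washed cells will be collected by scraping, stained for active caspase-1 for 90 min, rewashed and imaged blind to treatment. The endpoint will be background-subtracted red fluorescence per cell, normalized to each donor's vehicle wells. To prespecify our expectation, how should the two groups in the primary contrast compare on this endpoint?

pHrodo particles are dim at pH 7.4 and brighten in acidic phagosomes, so the endpoint reflects delivery to those compartments. Sustained P2X7 activation disturbs ion gradients and the actin machinery needed for engulfment, and should reduce that delivery. Pretreatment with 50 µM A438079 should largely block the effect.

Could BzATP instead alter brightness by shifting cellular pH? The particles sit in compartments pumped to roughly pH 5, about two units below the cytosol, so a cytosolic drift of a few tenths would have little direct effect. Any weakening of phagosomal acidification through P2X7 would also dim the signal and be prevented by the antagonist. It could contribute to the size of the difference, which we will describe as acidified particle load, but would not reverse its direction.

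We therefore expect higher red fluorescence per cell with BzATP plus A438079 than with BzATP alone, compared within each of the five donors after averaging duplicates. BzATP alone should fall below the vehicle value of 1, and the combination should return toward it.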